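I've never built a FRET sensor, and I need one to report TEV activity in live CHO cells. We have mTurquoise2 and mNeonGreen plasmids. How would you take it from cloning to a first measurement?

I'd fuse mTurquoise2 to mNeonGreen through a TEV site, so cleavage lowers FRET.

- Gibson-assemble them into a CMV vector with no intervening stop codon, joined by five flexible residues, ENLYFQG and a charged spacer such as GDYKDDDDKG. Keep the spacer and the site's glycine, since a site against a folded domain can stay mostly uncut overnight, especially without that glycine. Make an uncleavable version too, and sequence both.
- Transfect CHO cells in 35 mm glass-bottom dishes with 250 ng sensor and 750 ng TEV plasmid or empty vector. Include each fluorophore alone to measure bleed-through.
- After 24 hours, image at 37°C in phenol-red-free medium. Excite near 435 nm and collect 460 to 490 nm and 520 to 550 nm, keeping settings fixed.
- Subtract background and calculate acceptor/donor per cell, excluding saturated cells.

TEV should lower only the cleavable sensor's ratio, though donor bleed-through keeps it above zero. If little changes, blot for cleavage before redesigning.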